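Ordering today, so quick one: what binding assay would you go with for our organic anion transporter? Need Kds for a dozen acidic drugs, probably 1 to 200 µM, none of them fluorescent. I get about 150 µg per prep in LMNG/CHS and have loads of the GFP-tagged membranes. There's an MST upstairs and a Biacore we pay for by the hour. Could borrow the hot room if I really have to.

I'd use a GFP thermal shift assay on your solubilised membranes. It needs no purified protein and suits micromolar binders, though it gives apparent affinities, so I'd follow up by MST for Kds.

Solubilise in LMNG/CHS, clarify, and heat aliquots for 10 minutes across roughly 30 to 70 °C. Spin hard and measure the surviving peak by FSEC, or use a plate reader once you've shown the two agree. Screen each drug at 0.5 to 1 mM, solubility permitting, then titrate at a few degrees above the apo Tm. Include a known inhibitor, such as probenecid if yours is sensitive, and an acidic nonbinder. A drug that gives no shift may still bind.

For MST, start with 20 to 50 nM purified GFP fusion if the instrument has a blue channel, or use red tris-NTA dye if you have a His tag. Run 16 twofold dilutions from about 2 mM. One prep should cover the dozen in triplicate. Check the pH of the top concentrations, match DMSO throughout, and keep LMNG low and constant, since greasy drugs partition into micelles and look weaker. The succinate of CHS might also compete with acidic drugs if your binding site is accessible from the membrane. To check, repeat the inhibitor's thermal shift titration in LMNG alone, and if it binds more tightly and the protein holds up, omit CHS from solubilisation onward.

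If neither assay gives a signal, borrow the hot room for competition binding on membranes, provided there's a radioligand with a Kd of about 100 nM or better. Weaker ones wash off filters, in which case inhibition of uptake in cells gives you functional Ki values. I'd skip the Biacore, as small drugs binding a large detergent complex give tiny signals and expensive troubleshooting.

Today, order the drugs and controls, premium coated capillaries, and the dye if needed.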